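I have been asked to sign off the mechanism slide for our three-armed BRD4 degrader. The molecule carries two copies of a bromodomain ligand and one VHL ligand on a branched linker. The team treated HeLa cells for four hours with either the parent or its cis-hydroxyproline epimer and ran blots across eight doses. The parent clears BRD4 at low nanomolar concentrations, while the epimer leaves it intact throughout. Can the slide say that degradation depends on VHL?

Could the epimer mislead me? It can when a molecule also recruits CRBN, because an epimer that accumulates better may drive enough degradation through that second ligase to hide the loss of VHL. I would then need to test the parent in wild-type and VHL-knockout cells.

But two of our three arms bind BRD4, and only one binds a ligase. Extra exposure has no second route to feed, so the epimer is an ordinary yes-or-no control. It is inactive at every dose, and I will approve the slide as showing VHL-dependent degradation.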